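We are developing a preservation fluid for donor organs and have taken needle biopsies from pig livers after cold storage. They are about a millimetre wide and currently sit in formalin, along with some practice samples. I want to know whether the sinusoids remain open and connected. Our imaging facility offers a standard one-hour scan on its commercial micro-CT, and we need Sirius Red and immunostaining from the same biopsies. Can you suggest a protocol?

The standard hour may leave open sinusoids invisible, because tissue has little contrast against liquid or wax. You could mistake that for collapse. Establish visibility on practice samples before committing the biopsies.

1. Try a slender, unstained paraffin core first. Request an overnight or longer acquisition with drift correction and phase retrieval, which together can bring out cells.
2. Cut and stain that core to see whether the scan captured its sinusoids. Experience differs from lab to lab, and liver sometimes disappoints on instruments that handle lung well. Keep paraffin if it passes.
3. Otherwise, switch to freeze-drying, since air-filled spaces give approximately three times the density step. Optimise acid concentration, timing and scanner settings on spares, and confirm that ethanol is permitted in the dryer.
4. Set aside part of each biopsy as a conventional control, and measure the remainder.
5. Treat the fixed tissue with acetic acid, then wash it in phosphate-buffered saline and finally ultrapure water to clear salts. Leave it unstained.
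6. Take it through ethanol dehydration, snap-freezing and lyophilisation, stopping when successive weighings agree.
7. Wedge it securely in a closed, dry container with thin walls, letting no wax or glue wick in.
8. Image it dry, with a sinusoid several voxels wide. Calculate voxel size as effective detector pixel size multiplied by source-to-sample distance, divided by source-to-detector distance. Check that channels can be tracked from slice to slice.
9. Repeat the size measurements and search for cracks or ice damage, which could mimic storage injury.
10. Rehydrate and paraffin-embed for H&E, Sirius Red and immunostaining. Match slides to the scan by vessel landmarks, permitting some warping.

Drying can leave a biopsy at two-thirds of its length and roughly 30% of its volume. The overall architecture mostly persists, but narrow channels cannot simply be blamed on your fluid. The approach has had little testing, and only on human liver, so validate pig dimensions and each antibody using the controls.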